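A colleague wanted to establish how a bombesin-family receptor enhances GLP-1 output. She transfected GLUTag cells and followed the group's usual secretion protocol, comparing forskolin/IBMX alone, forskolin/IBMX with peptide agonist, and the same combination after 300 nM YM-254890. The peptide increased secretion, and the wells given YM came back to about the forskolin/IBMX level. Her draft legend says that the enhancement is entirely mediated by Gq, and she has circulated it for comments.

Repeat the experiment with 300 nM PMA (phorbol 12-myristate 13-acetate) in place of forskolin/IBMX. YM cuts forskolin/IBMX-evoked secretion in these cells regardless of the transfected receptor, and does so even at 100 nM. Her third condition could therefore contain a fully intact peptide response on top of a weakened stimulus. Nobody knows whether this suppression reflects basal Gq activity or an off-target action. PMA activates protein kinase C directly, and YM does not detectably reduce the resulting release.

Before the repeat, she should set the YM dose using peptide-evoked calcium flux. Starting around 100 nM, with a 15–30 minute preincubation, she should find the lowest concentration giving almost complete block and confirm that 15 mM KCl still produces a normal calcium signal.

She also needs a pilot showing that the peptide enhances secretion under PMA. Two hours in 1 mM glucose should give about four times basal release with PMA alone. If no enhancement is visible, 50 mM KCl is a less well characterized fallback. An effect seen only with forskolin/IBMX stays provisional until confirmed genetically.

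The full design has twelve conditions: basal, stimulus and stimulus plus peptide, each with and without YM, in receptor and empty-vector cells. Stimulus plus YM, missing from her first attempt, must match the stimulus with vehicle.

She can then express enhancement as 100 × (stimulus plus peptide / stimulus alone − 1), using each pretreatment's own denominator, and show raw values beside it. Smaller enhancement under YM across independent experiments would support Gq involvement, whereas unchanged enhancement would argue against it. This ratio alone would not rescue a heavily suppressed forskolin assay.

Finally, a parallel Gi/o test should use overnight pertussis toxin at 100 ng/mL, with 1 µM somatostatin as the positive control. Her usual stimulus is fine there. The legend should wait for these results.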